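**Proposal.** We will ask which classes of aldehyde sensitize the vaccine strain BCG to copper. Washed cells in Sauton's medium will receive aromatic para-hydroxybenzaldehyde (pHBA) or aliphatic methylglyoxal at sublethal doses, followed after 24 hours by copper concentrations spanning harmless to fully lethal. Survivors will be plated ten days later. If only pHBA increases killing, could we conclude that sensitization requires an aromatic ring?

**Review.** Reviewers often object that the partially lethal copper dose drifts between runs, but your wide series covers that. My concern is that chemically dissimilar compounds get just one exposure sequence. A uniform protocol rewards whichever candidate works best near it. New RNA-making enzymes that prefer mild acid, for example, look feeble in the alkaline buffer inherited from the standard enzyme.

Your 24-hour lead may favour pHBA in this way, so you could credit the ring with a difference produced by the timetable. In *Mycobacterium tuberculosis*, pHBA sensitizes with that lead and seems to protect when added with copper. Methylglyoxal protects when given first, but sensitizes on simultaneous addition. The evidence covers one strain background, so BCG needs its own check.

Please test each aldehyde both 24 hours before copper and together with it. Start from 1.2 mM pHBA and freshly diluted methylglyoxal, confirming that neither lowers counts alone. Give each arm untreated, copper-only and aldehyde-only controls with equal time in the medium. Describe methylglyoxal as failing to sensitize only if it repeatedly fails on both schedules.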